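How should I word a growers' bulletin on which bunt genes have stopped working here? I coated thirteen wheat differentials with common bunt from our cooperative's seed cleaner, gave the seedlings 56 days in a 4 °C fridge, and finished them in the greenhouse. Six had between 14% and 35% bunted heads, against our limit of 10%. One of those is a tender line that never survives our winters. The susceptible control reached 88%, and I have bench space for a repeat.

Announcing six defeated genes could steer growers away from resistance that still protects their crops. The 10% limit is a field criterion, and after your fridge and greenhouse routine, half or more of the failures might pass outside. That estimate rests on little evidence, so you need a local comparison. Your 88% control shows only that inoculation worked, and another bench run would carry the same bias.

Sow the whole set outdoors with susceptible and resistant controls once autumn soil is at 5–10 °C. Use the same spores at 0.75 g per 100 g of seed, with two randomized blocks and about 140 plants per plot, in each of two years. Score 100 × bunted heads / total heads, including partly bunted ones. Announce a gene as overcome only after repeated field scores above 10%. Repeat any season whose susceptible control is below 50% before trusting its passes.

For now, write "failed indoors, awaiting field confirmation." Genes that then hold outside remain useful, preferably in combinations. The tender line must stay unresolved if it cannot overwinter.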